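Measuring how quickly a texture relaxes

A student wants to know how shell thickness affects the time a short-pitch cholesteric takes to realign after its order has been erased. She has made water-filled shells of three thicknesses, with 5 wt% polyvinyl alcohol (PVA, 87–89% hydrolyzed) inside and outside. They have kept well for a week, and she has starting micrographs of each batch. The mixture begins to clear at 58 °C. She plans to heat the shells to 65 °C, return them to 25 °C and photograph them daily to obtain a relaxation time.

A relaxation time requires shells that survive the return from the isotropic phase, and these may not. Partially hydrolyzed PVA is popular because it is more surface-active than highly hydrolyzed grades. Yet shells made with 5 wt% of an 80–89% grade can tolerate storage and heating, then burst within seconds of becoming cholesteric again. Longer chains do not cure this. The student should remake her batches as follows.

1. Choose PVA that is at least 98% hydrolyzed. This is the decisive step. A 99+% grade of 85–124 kg/mol suits her purpose because it keeps anchoring tangential up to clearing. A 98% grade of 13–23 kg/mol also protects shells, but permits a few focal conic domains on the thin side.
2. Dissolve it at 5 wt% in water at about 90–95 °C, let it cool, and use it for both aqueous phases.
3. Count the intact shells in a small sample of each thickness. Run the full program, approaching 58 °C at about 0.3 K/min.
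4. Begin filming before cooling. Birefringence that rises evenly across a shell is a good sign, whereas isolated bright islands warn of rupture.
5. Count again. If shells have burst, move to higher hydrolysis before changing the ramp.
6. Once survival is confirmed, treat the main batches and follow individual shells, recording when each reaches a preset fraction of aligned area.

She should expect an irregular fan texture with randomly oriented helices that reorganizes very slowly, so some times may be only lower bounds. Her uniformly reflecting reference shells should be made and annealed in the cholesteric phase and never cleared.

The evidence for survival is qualitative and limited to one family of short-pitch mixtures. The counts will show whether it holds for hers. Survival over repeated cycles is not established, so any reused sample needs counting after every cycle.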